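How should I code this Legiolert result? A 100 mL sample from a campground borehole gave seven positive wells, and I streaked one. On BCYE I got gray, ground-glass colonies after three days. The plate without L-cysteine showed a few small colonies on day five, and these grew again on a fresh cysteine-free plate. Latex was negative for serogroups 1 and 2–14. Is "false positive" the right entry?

Best answer: Enter "presumptive L. pneumophila, identification pending." Some environmental L. pneumophila grow slowly and sparsely without cysteine, even on subculture, and also miss both latex reagents. Your two tests can therefore wrongly reject the same isolate.

Go back to the tray and centrifuge 1 mL of well fluid at 13,000 × g for two minutes. Resuspend the pellet in 200 µL of water, heat at 95°C for ten minutes, and use 1 µL in a 10 µL mip qPCR. Alternatively, run a colony in duplicate by MALDI-MS and require at least one score above 2.00. If either identifies L. pneumophila, report it as confirmed and note the atypical results. A MALDI-MS "no identification" is inconclusive.

If this well does not confirm, test the other six and any positive dilution trays. Call a false positive only when those fail too, ideally with a cross-reacting organism identified.

Nobody knows how widespread these strains are, and your plates alone do not prove identity. Without species-level testing, the entry stays presumptive.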